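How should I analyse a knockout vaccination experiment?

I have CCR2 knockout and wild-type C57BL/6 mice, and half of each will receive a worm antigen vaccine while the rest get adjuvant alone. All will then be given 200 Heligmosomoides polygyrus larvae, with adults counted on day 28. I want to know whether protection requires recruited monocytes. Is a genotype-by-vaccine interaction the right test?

It is only if all four groups reach day 28 largely intact, and your adjuvant-only knockouts may not. Larvae break out of the gut wall around days 7–9, when these mice can die with intestinal bleeding. Vaccinated knockouts can survive and clear the infection.

Evidence on the frequency of deaths is thin, so challenge a few unvaccinated knockouts first. Agree humane endpoints, check weight, pallor, posture and faecal blood closely on days 6–10, and examine any casualties.

If losses occur, sample that group and matched comparators on days 5–6. This tells you about larval establishment and cell recruitment, though it is too early to show expulsion.

Make your primary result the day 28 difference between vaccinated knockouts and vaccinated wild types, with a confidence interval. Wild-type adjuvant controls confirm that the challenge took. If they carry worms and both vaccinated groups have almost none, clearance does not require CCR2, although other macrophages could still contribute.

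Present survival alongside the burdens, and list a lost group as unavailable, never as zero worms.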